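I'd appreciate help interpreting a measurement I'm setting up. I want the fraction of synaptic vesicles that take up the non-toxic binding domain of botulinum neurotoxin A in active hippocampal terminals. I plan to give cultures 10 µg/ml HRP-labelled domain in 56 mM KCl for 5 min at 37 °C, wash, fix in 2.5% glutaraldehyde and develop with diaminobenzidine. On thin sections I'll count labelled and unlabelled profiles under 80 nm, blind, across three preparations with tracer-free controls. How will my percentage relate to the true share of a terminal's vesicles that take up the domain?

The detail I notice is that each vesicle will carry very few tracer molecules. At roughly 100 nM conjugate, fluid uptake alone would put a molecule into only about one vesicle in a thousand, so labelling depends on receptor binding, perhaps just one or two copies per vesicle. HRP is well suited to this because it deposits product continuously inside a tiny lumen, and it generally retains useful activity after glutaraldehyde.

Sectioning samples only part of each terminal, but labelled and unlabelled vesicles of similar size are sampled alike, so that largely cancels in the ratio. Your tracer-free controls establish how often an empty vesicle looks dark.

Your percentage should therefore be a reasonable estimate of the true share, leaning low because an inactive enzyme or a grazing cut can leave a loaded vesicle looking clear. Sample terminals without regard to labelling, calculate a value for each preparation, and report it as the fraction detectably labelled after five minutes of stimulation, with the resting pool included in the denominator.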